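Dear student,

Laboratory stocks bring properties of their own to an experiment, and we readily mistake these for findings.

The fly stock repo-GAL4, meant only to switch on transgenes in glia, can itself halt the normal removal of nerve-muscle junctions in pupae. Nobody knows why, but overlooking it exaggerates the importance of glia.

Likewise, a wheat line missing a chromosome end may retain an unseen piece of the tip. Markers on that piece get mapped too near the centromere, however many DNA preparations are tested.

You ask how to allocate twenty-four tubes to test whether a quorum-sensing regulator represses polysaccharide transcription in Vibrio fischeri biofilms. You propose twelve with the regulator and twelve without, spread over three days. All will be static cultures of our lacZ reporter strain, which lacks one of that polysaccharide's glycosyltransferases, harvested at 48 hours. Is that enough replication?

Every tube inherits one engineered background, so replication will faithfully repeat whatever it contributes. Your counterpart to the fly driver and wheat line is the glycosyltransferase mutant. In it, losing a regulator can double promoter activity while barely changing it in intact cells. You could get a precise answer that misdescribes biofilms.

Divide the tubes among four reporter strains: wild type, regulator mutant, matrix mutant and double mutant. Run two of each daily, homogenising whole cultures at harvest. Analyse log activity for an interaction between the mutations, allowing for day, and make the matrix-intact pair your primary comparison.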